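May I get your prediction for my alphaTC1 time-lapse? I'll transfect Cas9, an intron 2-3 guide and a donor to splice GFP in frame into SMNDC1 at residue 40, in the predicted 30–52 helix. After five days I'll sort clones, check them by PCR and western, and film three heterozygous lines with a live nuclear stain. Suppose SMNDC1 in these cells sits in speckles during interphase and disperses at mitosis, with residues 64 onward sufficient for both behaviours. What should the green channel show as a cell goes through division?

You should see green nuclear speckles in interphase, dissolving into a diffuse glow throughout the cell as the chromosomes condense and the nuclear envelope breaks down. Speckles should return in both daughter nuclei around late telophase or early G1.

I did wonder whether GFP in that predicted helix could mislocalize the protein. It may well break the helix, but residues 64 onward suffice for both behaviours, and that whole stretch, including the Tudor domain, remains intact downstream of an in-frame insertion. GFP folds as its own module, so the fusion should follow the untagged protein. I'd expect the same cycle in all three lines.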